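A hasty reader, seeing that a mutant fly's nerves fail to compensate for blocked muscle receptors, would call the gene essential for compensation. Yet some such mutants fail only in the customary low-calcium solution and, for unknown reasons, cope at physiological calcium. A difference found at one setting may shrink at another.

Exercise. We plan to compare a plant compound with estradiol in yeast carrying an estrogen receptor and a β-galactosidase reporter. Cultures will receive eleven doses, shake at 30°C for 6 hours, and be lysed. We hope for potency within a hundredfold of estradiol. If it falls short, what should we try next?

Solution. Two unrelated ligands face a single test condition, which may handicap one of them. Incubation time stands in for calcium, and the plant compound for the mutant. If it acts slowly while reporter builds up, we might reject a compound that meets our target later. That is only a suspicion in yeast, although it can happen with agonists in mammalian interferon reporters.

Test next whether the potency ratio depends on readout time. Collect full curves at 6 and 24 hours, allowing for a hundredfold shift, and compare each ligand's early-to-late EC50 change across independent experiments. Compare onset too, using reporter mRNA at each ligand's 6-hour EC80. Calcium has a physiological reference value, but no incubation is automatically correct, so report differing ratios with their times.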